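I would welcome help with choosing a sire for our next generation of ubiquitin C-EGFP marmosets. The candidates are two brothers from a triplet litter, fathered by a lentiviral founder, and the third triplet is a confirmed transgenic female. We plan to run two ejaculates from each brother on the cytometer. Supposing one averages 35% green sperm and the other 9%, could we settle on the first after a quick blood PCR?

Both brothers shared a pregnancy with a transgenic sister, and that affects how you read either test. Her blood stem cells can make their blood PCR-positive whether or not they inherited anything. A non-carrier with such a littermate can also give about the 35% you describe with PCR-negative sperm DNA. Why the sperm look green is unresolved, and averaging ejaculates won't establish carriage. Nor does 9% disqualify the other brother.

First, run transgene PCR on sperm DNA from each male. Include a host gene, wild-type DNA and diluted carrier DNA, so that you can interpret a negative. If you keep the cytometry, use the same ejaculate and gate against two or three wild-type males without transgenic littermates.

Second, replace the blood test with cultured skin fibroblasts. Freeze them, thaw them and allow at least 5 days of regrowth before PCR for the transgene and beta-actin. Don't discard dark cultures, because with your promoter about nine in ten carrier offspring have non-fluorescent fibroblasts.

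Set aside a brother with PCR-negative sperm as a probable non-carrier, however bright he looks, and breed from one who is positive in both samples.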